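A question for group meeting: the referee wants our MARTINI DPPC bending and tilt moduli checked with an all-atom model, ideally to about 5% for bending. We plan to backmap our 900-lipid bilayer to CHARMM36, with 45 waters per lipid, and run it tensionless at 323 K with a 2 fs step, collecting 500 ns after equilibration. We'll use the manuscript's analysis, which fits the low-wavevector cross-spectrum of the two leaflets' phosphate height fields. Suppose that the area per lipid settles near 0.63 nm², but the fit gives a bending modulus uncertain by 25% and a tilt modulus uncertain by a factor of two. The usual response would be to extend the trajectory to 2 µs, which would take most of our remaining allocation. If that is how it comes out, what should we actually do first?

Extending to 2 µs quadruples the sampling, so a purely statistical error would fall from 25% to about 12.5%. Reaching 5% that way would take about 12.5 µs. The extension would therefore probably consume the allocation without satisfying the referee, and the source of the uncertainty matters more.

A bilayer that had gelled after backmapping would give troublesome spectra, but 0.63 nm² at 323 K is appropriate for fluid DPPC, and 45 waters per lipid provides full hydration. Slow undulations are another candidate. With 450 lipids per leaflet, however, the box is about 17 nm wide, and its longest waves typically relax within nanoseconds to perhaps tens of nanoseconds. They should have been sampled many times in 500 ns.

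The fit itself receives very little to work with. The lowest wavevectors are about 0.37, 0.53 and 0.75 nm⁻¹, and from a handful of such amplitudes it must separate a bending term proportional to 1/q⁴ from a tilt term proportional to 1/q². For typical moduli of 1.2 × 10⁻¹⁹ J and 50 mN/m, those terms are equal near 0.65 nm⁻¹, so even the longest wave is not pure bending. The fit can trade one modulus against the other with little penalty. Cross-correlating the leaflets suppresses independent protrusion noise but does not remove this tradeoff, and fitting higher wavevectors brings in molecular structure that the model omits. This is the likeliest explanation for both errors being large.

The trajectory also contains lipid orientations, which an analysis of phosphate heights never sees. At low wavevector, the longitudinal director spectrum goes as kT/(κq²), giving the bending modulus κ without a competing tilt term, while the tilt spectrum gives the tilt modulus separately. These relations remain useful in boxes of this size and need no new simulation.

The first step should be to hold the allocation and reanalyze the existing 500 ns using director and tilt fluctuation spectra. The same analysis should be run on the MARTINI trajectory, so that a change of method is not mistaken for a force field difference, and errors should come from time blocks longer than the measured correlation time. Confidence in this order of work is high, although reaching 5% is plausible rather than assured.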